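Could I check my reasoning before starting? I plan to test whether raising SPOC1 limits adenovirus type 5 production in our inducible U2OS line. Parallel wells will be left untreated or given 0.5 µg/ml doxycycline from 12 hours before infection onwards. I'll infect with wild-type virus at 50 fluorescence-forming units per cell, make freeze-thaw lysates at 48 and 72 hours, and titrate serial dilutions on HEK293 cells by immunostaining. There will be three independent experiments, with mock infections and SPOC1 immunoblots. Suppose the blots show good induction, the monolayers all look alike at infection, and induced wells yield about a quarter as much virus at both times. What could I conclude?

The induced wells differ from their controls in doxycycline exposure as well as SPOC1 abundance. Doxycycline can impair mitochondrial translation and slow growth, but it would need to cut virus production by about 75% to explain this result. At 0.5 µg/ml, a routine induction dose, that is unlikely. Treating parental cells in parallel would confirm the point.

Cell number might also fail to cancel if induction slowed proliferation. However, twelve hours is too short for a plausible growth difference to approach fourfold, and the similar monolayers argue against substantial cell loss before infection. At this multiplicity, most cells in both groups should be infected in the first round.

Only the induced lysates carry doxycycline into the titration, but serial dilution makes it negligible, and the HEK293 cells lack the inducible construct. Freeze-thaw recovery and staining efficiency should therefore affect both groups similarly.

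The supported conclusion is that inducing SPOC1 reduces infectious adenovirus 5 yield about fourfold in this U2OS line under these conditions. The same deficit at 48 and 72 hours argues against a brief delay in production. The experiment does not identify the affected step or establish that endogenous SPOC1 levels restrict the virus, which would require depletion.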